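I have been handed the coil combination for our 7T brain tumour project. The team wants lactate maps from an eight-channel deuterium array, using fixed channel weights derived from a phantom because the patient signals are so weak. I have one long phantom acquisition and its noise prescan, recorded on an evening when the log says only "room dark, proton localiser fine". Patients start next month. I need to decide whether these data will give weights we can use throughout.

The weights depend on the noise covariance, so they will transfer only if phantom and patients have similar covariance. "Room dark" does not tell me enough. Ordinary controls can leave lighting drivers energised, and their interference could reach several channels together at 46 MHz without touching the localiser. Toggling the lamps would hide whatever is there in both states. I need a reference with the lighting breaker off.

First I will ask facilities to find and label that breaker, trying the technical room. They must confirm that we may operate it and that the intercom, ventilation, oxygen monitor and emergency lights remain available.

Then I will load the phantom, close the RF door and collect noise without transmitting, at one gain and bandwidth. I will go through lamps on, normal switch off and breaker off several times, so that drift cannot fool me. For each state I want every channel's standard deviation and spectrum, plus the covariance between channels.

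Dividing a standard deviation by its breaker-off counterpart gives R. That state keeps 1/R of the SNR and needs R² times the averaging. An R of 1.4 would roughly double the scan, which our patients could hardly tolerate.

Unless the normal switch is equally quiet, I will redo the phantom calibration and its prescan with the breaker off, and derive the weights from those. Each visit must then match. We will settle the patient, warn them about the darkness, close the door and switch off the breaker, even if the lamps are already out. We will check that we can monitor them and compare a short noise scan with a similarly loaded breaker-off reference. Any excess sends me to other powered equipment and the door seal. Power stays off throughout acquisition and returns before we bring the patient out.

I cannot promise a gain, since this practice comes from one installation. If isolation changes nothing repeatably, the switch will do. Either way, I will retest after any lighting work.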